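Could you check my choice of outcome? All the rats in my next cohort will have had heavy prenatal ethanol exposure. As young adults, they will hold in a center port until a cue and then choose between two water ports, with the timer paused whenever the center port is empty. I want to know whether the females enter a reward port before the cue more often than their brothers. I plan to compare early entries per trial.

Counting only entries is customary, and it falls short when comparing exposed rats with controls, because it misses the exposed animals' extra withdrawals and returns at the center port. Your question, however, concerns reward-port entries in exposed females versus males. Entries measure that directly, and they can reveal a sex difference that withdrawals do not show.

Leave out correction trials, use one outlier rule for both sexes, and estimate the female-to-male rate ratio, allowing for litter and repeated sessions. Keep premature entries per trial as your primary outcome.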